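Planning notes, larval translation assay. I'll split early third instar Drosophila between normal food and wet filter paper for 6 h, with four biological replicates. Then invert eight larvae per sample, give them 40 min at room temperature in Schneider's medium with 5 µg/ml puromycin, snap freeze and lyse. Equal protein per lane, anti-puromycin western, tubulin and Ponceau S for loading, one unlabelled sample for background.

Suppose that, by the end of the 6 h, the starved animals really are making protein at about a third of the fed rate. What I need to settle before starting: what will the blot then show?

Puromycin is added to growing peptide chains, so each lane gives a smear whose total intensity reflects translation summed over the 40 min of labelling.

Schneider's contains amino acids and sugar, so could it refeed the starved tissue enough to erase the difference? TOR signalling can begin recovering within minutes, which would push the starved signal upward. However, matching the fed lanes would require almost complete recovery almost immediately. Six hours of starvation also lowers insulin signalling, builds up the repressor 4E-BP and curtails ribosome and tRNA production. A short room-temperature incubation without added insulin is unlikely to undo all that. As a rough check, even a steady climb from one third to the full fed rate by minute 40 would average two thirds of the fed signal. A climb only halfway back would average one half.

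The blot should therefore show a strong smear in the fed lanes and a clearly weaker one in the starved lanes across the four replicates, at roughly a third to a half of the fed intensity. The unlabelled lane should be nearly blank, and Ponceau and tubulin should be similar throughout.

I'll keep the protocol, match the dissection and labelling times, and quantify whole lanes from unsaturated exposures, subtracting background and normalising to Ponceau. The ratio will be a reasonable, possibly conservative, estimate of the drop in the intact animal.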